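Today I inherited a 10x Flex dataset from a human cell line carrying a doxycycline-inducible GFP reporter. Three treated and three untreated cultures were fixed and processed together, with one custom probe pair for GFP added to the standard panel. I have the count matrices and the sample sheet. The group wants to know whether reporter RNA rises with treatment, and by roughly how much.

Is anything hidden inside the GFP total? With Flex, that can happen when a gene's count is the sum of about three probe pairs. They may perform so differently that one supplies nearly everything, which distorts comparisons with genes whose probes all work.

GFP has a single pair here. Its gene count is its probe count, so I have nothing to drop and nothing to average. I am also comparing the same target between conditions, so that pair's efficiency should largely cancel. The default matrix will do.

I'll apply our usual cell quality filters, then sum the integer counts within each culture to get six pseudobulk profiles. I'll estimate normalization factors from the whole transcriptome and fit a negative binomial model of treated against untreated, with cultures as the replicates. The report will give the GFP fold change, its uncertainty, and a plot of all six values. If the untreated counts are close to zero, I'll note that the size of the ratio is imprecise.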